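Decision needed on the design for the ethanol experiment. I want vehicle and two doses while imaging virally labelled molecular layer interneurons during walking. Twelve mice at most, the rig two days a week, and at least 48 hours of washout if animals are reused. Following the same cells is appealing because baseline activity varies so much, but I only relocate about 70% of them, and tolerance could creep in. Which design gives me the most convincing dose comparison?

I'd use a crossover, with all twelve mice receiving vehicle and both doses, and record a pre-injection baseline in every session. Each cell is then its own control within the day, and each mouse across doses, so the main result doesn't depend on relocating cells.

First check how long your cells last. With strong synapsin-driven expression, these interneurons can be bright by day 4 and dying within one to two weeks. Your construct may be gentler, so look for beaded axons and swollen somata in existing stacks, especially around the missing 30%, or follow your first mice every two to three days.

Assign two mice to each of the six possible orders. If the cells stay healthy, dose each mouse once a week to limit tolerance. At three mice per rig day, two cohorts of six take six weeks altogether. If they don't, pilot a lower titre, or borrow a third rig day and run small cohorts on days 5, 7 and 9 after the virus. That needs mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before the virus), which can extend the window to about ten days. Stagger the surgeries so that expression age matches, and habituate the animals to the wheel and saline injections before the virus goes in.

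Unless you have established doses, I'd start with 0.75 and 1.5 g/kg intraperitoneally, with volumes matched and ethanol no stronger than 20% v/v. Check in advance that they still walk at the higher dose. Record 15 minutes of baseline, then analyse a fixed window, such as 10 to 30 minutes after injection, because acute tolerance develops within a session. Take blood for ethanol at the end if you can.

The biggest confound is that ethanol changes walking, which itself drives these interneurons. Compare activity at matched speeds, film the paws, and report rest separately. A slow motorised treadmill helps if voluntary walking becomes scarce.

Make the primary outcome the change from baseline relative to vehicle, using a mixed model with dose and session number as fixed effects and cells grouped by session and mouse. Your n is twelve. Return to the same field each time and use matched cells as a secondary analysis, bearing in mind that only about half may appear in all three sessions.

To check tolerance, see whether the ethanol effect shrinks with previous exposure. The first sessions also give you an ethanol-naive comparison, although with only four mice per group. I'd choose separate groups only if first exposure is the question itself or the cells won't last three sessions, and then I'd use vehicle and one dose with six mice each.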